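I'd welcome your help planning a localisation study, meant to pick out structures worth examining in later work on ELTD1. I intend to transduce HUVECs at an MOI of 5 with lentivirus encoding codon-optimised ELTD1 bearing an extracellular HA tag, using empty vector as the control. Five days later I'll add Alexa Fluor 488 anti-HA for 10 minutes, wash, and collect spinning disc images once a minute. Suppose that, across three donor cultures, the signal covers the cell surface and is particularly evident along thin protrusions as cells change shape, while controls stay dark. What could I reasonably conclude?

You could conclude that the expressed ELTD1 reaches the HUVEC surface and is present on thin, dynamic protrusions, which makes those structures good candidates for your later work.

Antibody applied to intact cells for ten minutes labels mainly receptor exposed on the outside. The dark controls argue against nonspecific binding and autofluorescence, and agreement across three donors makes a peculiarity of one culture unlikely.

Could the HA tag have put the receptor there? It would have to redirect trafficking, yet it is only nine residues long and adds no membrane anchor or N-glycosylation site of its own. A tag that seriously disturbed folding would tend to trap the protein in the endoplasmic reticulum, whereas you see it across the surface, where an adhesion GPCR belongs. Subtler effects on cleavage or signalling would be unlikely to change which structures you choose to examine.

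I would take the protrusions forward, using your movies to identify where they arise and whether they are extending filopodia or retraction fibres left behind by a withdrawing edge.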